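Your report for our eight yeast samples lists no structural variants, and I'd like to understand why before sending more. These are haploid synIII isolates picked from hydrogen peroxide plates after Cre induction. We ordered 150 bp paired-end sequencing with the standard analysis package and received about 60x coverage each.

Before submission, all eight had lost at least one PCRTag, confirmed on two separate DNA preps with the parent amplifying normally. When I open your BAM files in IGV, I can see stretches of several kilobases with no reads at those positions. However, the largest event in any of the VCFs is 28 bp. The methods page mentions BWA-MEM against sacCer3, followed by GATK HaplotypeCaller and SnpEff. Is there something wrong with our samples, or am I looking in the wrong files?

Your samples look fine, and you aren't missing a file. The pipeline described in our methods has no structural variant calling step. HaplotypeCaller finds SNPs and small indels, and SnpEff only annotates them, so the report should have said that structural variants were not assessed. Missing PCRTags with matching coverage gaps are strong evidence of real deletions.

The reference is also unsuitable. sacCer3 contains native chromosome III, without the loxPsym sites, recoded tags or designed deletions of synIII. Some gaps will therefore be present in your parent too.

Your existing 60x data should be ample to map the deletions. You can ask us for the following reanalysis, or run it from the FASTQs:

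1. Replace chromosome III in sacCer3 with your parent's synIII sequence and realign with BWA-MEM.
2. Measure depth for each segment between loxPsym sites with mosdepth, normalized to the genome median. In a haploid, deletions should be near zero and duplications near two or higher.
3. Run Delly or Manta to find new junctions, including inversions. Inspect them in IGV, because identical loxPsym sites can confuse callers, and expect Cre breakpoints to fall at those sites.
4. Compare the calls with your PCRTag results and confirm the important junctions by PCR and Sanger sequencing, using the parent as a control.

For a quick check today, load all eight BAMs together. Gaps shared by every isolate are probably designed or inherited from the parent, while those in only some are likely SCRaMbLE deletions. A shared gap covering a tag that amplifies in the parent suggests siblings or a repeatedly selected deletion.

I'd hold further samples until the reanalysis recovers your known deletions. With the next batch, include the parent and its reference sequence, and request structural variant and copy number analysis explicitly. Reserve long reads for isolates with duplications or nested rearrangements whose order remains ambiguous. Keep the small variant calls too, since point mutations can also contribute to peroxide tolerance.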